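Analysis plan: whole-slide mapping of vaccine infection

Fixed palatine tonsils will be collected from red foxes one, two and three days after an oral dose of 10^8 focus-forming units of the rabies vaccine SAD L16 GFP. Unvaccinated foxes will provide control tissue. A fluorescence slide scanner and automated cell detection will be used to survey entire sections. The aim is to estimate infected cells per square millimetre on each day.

A quick automated count of green objects could understate infection on the later days. Some cells in this material stain for nucleoprotein (N) without detectable GFP fluorescence, and the signal appears to swing toward N on days 2 and 3. The support is descriptive imaging only, so we will measure the gap, including on day 1, when full overlap cannot be assumed.

1. All sections will be stained with an N antibody, using a fluorophore well separated from GFP. GFP will be read by its native fluorescence.

2. Every day's sections and the controls will be scanned with identical settings. Thresholds for both channels will be derived from unvaccinated tissue and then locked.

3. The software will detect candidates from N, with no requirement that they be green. This is the critical setting, because cells excluded here are lost to every later step. It is a practical starting point whose accuracy relative to GFP counting remains unproven.

4. GFP will be stored for each candidate as provisional evidence of active viral gene expression. An observer will confirm that double-positive and N-only cells can be clearly distinguished.

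5. For each fox, both counts will be divided by the tissue area scanned. The N-only fraction will be calculated as N-only cells divided by all N-positive cells. Densities and fractions will be plotted by day.

6. If N-only cells are abundant or trending upward, further sections will be co-stained for N and for epithelial and phagocyte markers, then inspected at high magnification. Such cells could be remnants or antigen-laden phagocytes, which would inflate an estimate of ongoing infection. An epithelial location will not suffice, since immune cells also move into that layer.

If N-only cells are rare on all days, we will report GFP density. Otherwise, we will score by N where they are intact epithelial cells with inclusions, describing them as infected but not necessarily supporting replication, and tabulate phagocytes and debris separately.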